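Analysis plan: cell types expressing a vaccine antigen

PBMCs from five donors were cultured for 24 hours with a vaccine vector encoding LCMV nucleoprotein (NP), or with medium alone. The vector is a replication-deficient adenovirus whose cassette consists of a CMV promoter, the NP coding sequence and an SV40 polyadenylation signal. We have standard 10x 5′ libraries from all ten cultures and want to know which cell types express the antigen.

NP reads arise here when host RNA polymerase II transcribes the cassette, the transcript gains a poly(A) tail, and the kit's oligo-dT primes on it. Capture comes into question when NP is expressed by an arenavirus vector, whose RNAs lack tails, although the standard kit detects those too. Our adenoviral cassette carries an SV40 polyadenylation signal, so its product is an ordinary mRNA. We will therefore proceed as usual, adding the transgene to the human reference, aligning all cultures, and reporting NP-positive fractions by donor and cell type alongside the medium controls.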